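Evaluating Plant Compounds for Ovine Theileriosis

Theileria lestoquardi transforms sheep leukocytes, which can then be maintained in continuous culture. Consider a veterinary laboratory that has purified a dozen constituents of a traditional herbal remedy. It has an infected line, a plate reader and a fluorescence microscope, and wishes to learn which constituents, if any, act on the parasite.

The usual first choice is an MTT assay, on the reasoning that transformed cells need their parasite. MTT, however, reports mainly leukocyte metabolism. A general poison scores as active, while a substance that removes much of the parasite and leaves growth intact scores as inert. Such host-sparing activity can rival buparvaquone's effect on parasite load. It is documented for only one chemical series in culture, so whether it occurs here must be checked by counting.

Expose cultures to each constituent, starting at 10 µM for 48 hours, with vehicle and buparvaquone (50 ng/mL) controls. Apply DAPI and a parasite marker verified for this species. In three experiments, record host numbers and count parasite nuclei in at least 50 cells per condition. Then calculate:

Reduction = 1 − (nuclei per treated cell / nuclei per vehicle cell)

Accept reductions that exceed control variation, for example by three standard deviations, even if the leukocytes are thriving. Where leukocytes also decline, assess toxicity in uninfected sheep cells. No constituent should be described as inactive on MTT evidence alone.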